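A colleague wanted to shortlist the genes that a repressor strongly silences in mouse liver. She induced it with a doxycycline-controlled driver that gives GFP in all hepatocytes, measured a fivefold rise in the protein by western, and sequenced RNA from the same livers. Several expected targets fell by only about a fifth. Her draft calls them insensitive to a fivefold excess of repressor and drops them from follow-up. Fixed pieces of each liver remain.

Review: The shortlist depends on each hepatocyte having that excess, which has not been shown. A driver can express GFP everywhere while another protein accumulates in few cells. If a fifth of the cells responded, complete silencing within them would lower bulk RNA by only about a fifth.

Before dropping any genes, stain the fixed pieces and uninduced controls for the repressor. Count hepatocytes using a nuclear counterstain, and measure signal above background without saturation. If all rise alike, her reading stands. Otherwise, use the controls to define positives and obtain their fraction, f, per mouse.

Responders then carry about 1 + 4/f times the baseline repressor. For a gene with bulk expression ratio T, their expression ratio is about 1 + (T − 1)/f. Rank genes on that, resampling mice and varying the cutoff, because a small f magnifies noise. These estimates assume cell-autonomous repression, similar cell sizes and baselines, unchanged nonresponders and little contribution from other cell types. Whether this construct is patchy in liver is unknown until she looks.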